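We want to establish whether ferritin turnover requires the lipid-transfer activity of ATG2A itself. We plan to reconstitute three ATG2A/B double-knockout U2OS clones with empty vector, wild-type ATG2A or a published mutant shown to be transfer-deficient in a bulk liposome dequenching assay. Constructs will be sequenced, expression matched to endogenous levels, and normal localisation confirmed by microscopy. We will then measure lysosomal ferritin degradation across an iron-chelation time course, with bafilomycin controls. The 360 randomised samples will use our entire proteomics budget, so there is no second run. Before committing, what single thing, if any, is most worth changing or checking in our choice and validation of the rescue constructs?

My conclusion will rest on the mutant differing from wild type in lipid transfer and nothing else that matters. Sequencing and matched expression take care of construct errors and dosage, three clones cover clonal quirks, and bafilomycin ties ferritin loss to lysosomes. That leaves the meaning of "transfer-deficient".

Dequenching registers fluorescent lipids becoming diluted into unlabelled membranes. For ATG2A to produce that signal efficiently, it must fold, bind liposomes, hold donor and acceptor together and pass lipid along its groove. A mutant that cannot tether would give a flat trace just as one with a blocked groove would. In cells, either could fail to restore ferritin turnover, and I would be unable to tell a need for transfer from a need for a physical bridge between the ER and phagophore.

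Does normal localisation settle this? It argues against gross misfolding, but ATG2A is recruited partly through protein partners such as WIPI4, and one properly anchored end could produce normal puncta while the other fails to engage. Light microscopy won't resolve that. I don't know whether this particular mutant has been tested for tethering, and the stated validation doesn't show it.

Residual activity is the opposite worry, since a mutant that looks weak in bulk might still transfer enough to rescue. Endogenous expression reduces that danger, and the time course should help expose slow rescue. Also, because ATG2 is central to autophagosome growth, failed rescue is the likelier outcome, and that is the result I most need to be interpretable. More proteomics samples couldn't remove its ambiguity.

The main risk is that I spend the only run attributing a tethering defect to lipid transfer. Before committing, I will compare purified mutant and wild type in a direct liposome-tethering assay, using the lipid composition and protein concentration at which transfer fails. I will use this mutant only if tethering is preserved, and otherwise replace it with a groove mutant that passes that test.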